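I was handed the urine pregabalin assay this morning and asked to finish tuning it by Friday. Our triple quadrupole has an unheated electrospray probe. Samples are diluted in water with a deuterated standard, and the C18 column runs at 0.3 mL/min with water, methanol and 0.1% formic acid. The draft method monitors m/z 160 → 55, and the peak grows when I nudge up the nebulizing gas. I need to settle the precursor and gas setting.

Is there any reason to distrust that gain? Turning up the nebulizer can backfire when a small amine is sprayed from acetonitrile-rich eluent through an unheated probe. The signal can move into an acetonitrile adduct 41 units higher, leaving the protonated ion depleted despite a larger total. I have that kind of probe and that kind of analyte. But my organic solvent is methanol and my diluent is water, so there is no acetonitrile to form the adduct. The peak that grows is also coming from the protonated ion itself.

I will keep m/z 160 and tune normally. I'll inject a low standard through the column at 0.3 mL/min, step the nebulizing gas upward, and take the setting with the best repeatable signal-to-noise ratio. Next I'll adjust drying and collision energy, add a confirming transition and lock the settings.

Calibration will use area ratios to the protonated deuterated standard. That leaves the routine checks on matrix effects in different urines, and on accuracy and precision at the lowest concentration we report.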